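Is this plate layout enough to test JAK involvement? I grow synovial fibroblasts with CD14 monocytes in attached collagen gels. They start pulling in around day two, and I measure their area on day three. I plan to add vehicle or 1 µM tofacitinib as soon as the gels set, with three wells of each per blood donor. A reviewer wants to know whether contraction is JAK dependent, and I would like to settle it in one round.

Add an arm that gets its first tofacitinib at 24 h, and treat it as your main comparison. In this type of gel, a dose at setup can leave contraction untouched even though the same dose a day later prevents most of it. Your layout could hand the reviewer a false negative.

Spike the drug into the medium already there so that you keep the accumulated cytokines. For 1 mL including the gel, use 10 µL of 100 µM. Keep your early arm, balance vehicle at both times, and make sure the controls have not started shrinking by 24 h. As an inhibition control, use 5 µM SB-505124 at setup, since TGF-β receptor blockade has the opposite timing. Compare percent area lost at 72 h using paired donor means.

Don't simply dose daily instead. Drug loss, adaptation and early effects on monocytes all remain possible explanations, and redosing only addresses the first. The timing is not widely validated, so if nothing works, check phospho-STAT3 suppression in parallel gels and try other addition times.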